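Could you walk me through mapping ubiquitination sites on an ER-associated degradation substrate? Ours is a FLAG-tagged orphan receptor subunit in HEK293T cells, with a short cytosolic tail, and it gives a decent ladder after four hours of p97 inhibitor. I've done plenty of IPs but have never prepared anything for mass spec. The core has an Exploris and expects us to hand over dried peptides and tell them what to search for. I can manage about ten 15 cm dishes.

I'd do a denaturing FLAG IP, digest with trypsin and have the core look for the GlyGly remnant left on modified residues. Ten dishes is a reasonable start.

1. Use eight dishes of tagged cells and two untagged for a background check, all given your four-hour p97 inhibition.

2. Lyse in 1% SDS, 50 mM HEPES pH 7 and 150 mM NaCl, with protease inhibitors and 20 mM chloroacetamide. Avoid iodoacetamide, which can mimic GlyGly. Sonicate and denature at room temperature, since boiling aggregates membrane proteins and can remove ester-linked ubiquitin.

3. Dilute at least tenfold into 1% Triton buffer, clear, and bind to about 100 µL of anti-FLAG resin for three hours in the cold. Wash three times with 500 mM NaCl in that buffer, then twice without detergent.

4. Elute in 5% SDS at room temperature without reductant, and blot 5% to confirm that the ladder survived.

5. Treat with 5 mM TCEP and 20 mM chloroacetamide for 30 minutes at room temperature, then load an S-Trap micro column following its protocol. Wash thoroughly, because residual Triton ruins runs.

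6. Digest with 1 to 2 µg trypsin overnight at 37 °C, elute and dry. Use low-bind tubes and gloves, and ask whether the core wants C18 desalting.

7. Request a search against human proteins plus your exact construct, with three missed cleavages, variable GlyGly (+114.043 Da) on lysine, methionine oxidation and cysteine carbamidomethylation. Use 1% FDR and localisation probability above 0.75.

With a short tail, serine, threonine or cysteine could be acceptors, so request a second search for those and avoid DTT, which cleaves thioesters. These linkages can be identified after routine digestion when abundant, but scarce sites may be lost overnight at pH 8, so digest half the sample for only three hours near pH 7. If sites remain missing, consider Arg-C Ultra plus Lys-C for three hours at pH 5 and 37 °C to limit hydrolysis. Better GlyGly recovery is unproven, so compare digests first on ubiquitin-charged wild-type and active-site serine mutant E2.

Don't dismiss luminal sites, which can reach the cytosol during retrotranslocation.

Before starting, digest the sequence in silico. If the tail gives peptides outside roughly 7 to 30 residues, plan an additional GluC digest with the core. If coverage is good but sites are scarce, add diGly antibody enrichment, which captures lysine sites only. Confirm hits by mutating them in groups.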